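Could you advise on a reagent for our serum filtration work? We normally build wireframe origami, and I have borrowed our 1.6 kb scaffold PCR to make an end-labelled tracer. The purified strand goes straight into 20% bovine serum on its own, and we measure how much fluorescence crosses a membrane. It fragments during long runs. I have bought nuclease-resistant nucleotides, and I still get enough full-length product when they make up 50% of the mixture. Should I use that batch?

Yes, go ahead with it. The reason to hold protective nucleotides such as α-thio-dNTPs to roughly 15–20% arises when a scaffold is annealed with staples. Heavier substitution then produces misfolded origami that degrades readily, even though amplification looks fine. Your strand enters the serum alone, so there is no assembly to spoil. Choosing the most substitution that your polymerase handles with adequate yield is sensible here. Purify the full-length band, incubate it beside unmodified tracer for the duration of a run, and check on a gel that it stays whole long enough.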